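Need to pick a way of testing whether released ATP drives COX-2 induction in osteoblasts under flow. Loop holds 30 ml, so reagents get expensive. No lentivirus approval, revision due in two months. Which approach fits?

I'd use apyrase in the loop. It tests directly whether extracellular nucleotides are needed, requires no genetic manipulation and fits your deadline. At the usual 5 to 10 U/ml you need 150 to 300 units per run, so see whether a smaller reservoir and shorter tubing can get you to 10 or 15 ml. Choose a preparation with good ADPase activity, since ADP also signals.

Compare static and flow, each with active or heat-inactivated enzyme, in at least three independent experiments. Pretreat for 15 to 30 minutes and keep apyrase present through flow and any later incubation. Confirm ATP removal by luciferase assay, sampling in the first few minutes, when release peaks. In static wells, cheaply test whether 10 to 100 µM ATP induces COX-2, and whether apyrase spares induction by an unrelated stimulus such as PMA. Also titrate ATP down, because if a little saturates COX-2, removing most of it could change nothing. Pick an apyrase dose that holds COX-2 itself near baseline against a fully inducing ATP dose.

If apyrase is still too costly, suramin at about 100 µM is cheap, though its off-target effects make it weaker evidence. If the reviewer wants a receptor named, use transient siRNA against P2Y2 or P2X7, transfecting on the slide 48 to 72 hours before flow so loop volume doesn't matter. That's also your fallback if apyrase does nothing or only partly works, since it can miss ATP at the cell surface.

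Let mounted slides rest before starting, because handling alone releases ATP.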